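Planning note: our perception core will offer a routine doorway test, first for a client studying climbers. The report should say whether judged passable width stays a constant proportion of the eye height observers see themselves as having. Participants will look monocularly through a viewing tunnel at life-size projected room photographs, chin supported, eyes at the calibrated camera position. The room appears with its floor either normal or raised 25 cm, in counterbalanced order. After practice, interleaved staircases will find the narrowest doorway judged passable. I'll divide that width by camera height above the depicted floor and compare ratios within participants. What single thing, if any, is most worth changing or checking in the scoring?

The staircase yields the depicted width at which a participant switches from judging a doorway impassable to judging it passable. The proposed score divides this by a geometric quantity, camera height above the depicted floor. The report, however, concerns the eye height observers see themselves as having, so the score works only if perceived height is the same multiple of geometric height in both conditions.

Chin support and the calibrated viewpoint take care of perspective distortion, while monocular tunnel viewing reduces cues to the screen's flatness. Practice, counterbalancing and interleaving deal adequately with order and anticipation. A stable personal safety margin, or a constant proportional misjudgment of height, drops out of a proportional comparison within participants.

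None of this ensures that a floor raised by 25 cm is seen as raised by 25 cm. Observers still feel their posture and the real floor underfoot, and they know their usual height, so they may register only part of the change. Suppose, for illustration, that eye height is 160 cm and the threshold is 48 cm, a ratio of 0.30. Raising the floor makes geometric height 135 cm. Someone who registers half the rise perceives 147.5 cm and, keeping exactly the same proportion, gives a threshold of about 44 cm. The planned score becomes 0.33, an apparent 9% departure despite perfect constancy. Someone who registers the whole rise but relies partly on remembered shoulder width could give the same 44 cm. These observers warrant opposite conclusions, and the scoring cannot distinguish them.

The denominator is therefore the thing to change, since it carries a real risk of mistaking an incompletely perceived floor shift for a failure of scaling. Each participant should indicate their apparent eye height above the depicted floor in both conditions, for example by a length match independent of the doorway judgments, and each threshold should be divided by the corresponding estimate.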